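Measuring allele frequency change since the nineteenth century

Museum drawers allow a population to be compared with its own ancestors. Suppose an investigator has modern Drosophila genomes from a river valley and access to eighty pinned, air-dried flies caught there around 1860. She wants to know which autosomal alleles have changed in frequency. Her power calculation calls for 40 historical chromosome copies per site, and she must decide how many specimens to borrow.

Count the alleles that will be recovered. A good genome contributes two and a weak one only one, so expected copies are at most specimens × (2 − weak fraction). Allow a weak fraction near one tenth for males and up to one half for females, which means borrowing at least 22 males or 27 females. Choosing heavier flies can backfire because preservation apparently outweighs mass, perhaps through longer decay before drying. A milligram of male can be ample. Since laboratories disagree and these rates are tentative, test both sexes at low depth before fixing the sample size.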